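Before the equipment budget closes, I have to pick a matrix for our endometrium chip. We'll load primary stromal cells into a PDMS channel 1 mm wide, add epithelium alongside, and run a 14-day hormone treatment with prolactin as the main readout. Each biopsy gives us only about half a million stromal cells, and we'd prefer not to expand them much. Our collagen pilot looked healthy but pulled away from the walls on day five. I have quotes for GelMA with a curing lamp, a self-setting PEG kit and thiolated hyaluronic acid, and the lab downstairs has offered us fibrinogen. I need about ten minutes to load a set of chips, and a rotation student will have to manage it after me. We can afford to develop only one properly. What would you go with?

I'd go with GelMA and the lamp. It stays liquid while warm and sets when you choose, so a student can load for ten minutes without losing a biopsy to early gelation. Stromal cells can attach to and remodel it, and it generally contracts less than collagen.

- Start with 5% GelMA, 0.1% w/v LAP and 405 nm light at about 10 mW/cm² for 30 to 60 seconds. Buy one lot, plus a light meter.
- Check live/dead in a few drops on days 1 and 7, ideally with a borrowed lamp before ordering. Even mild curing can kill fragile stromal cells, probably through radicals. If survival is poor, reduce LAP and exposure, and try 5 mM N-acetylcysteine for two hours, washed out before harvest. Protection is partial, and unproven for endometrial cells.
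- Use about 5 million cells per mL, giving 100 µL per biopsy, and keep chips and tips warm.
- Anchor the gel by treating plasma-activated channels with methacrylate silane. Oxygen in PDMS inhibits curing at the walls, so check the edges in cell-free chips first.
- Run one 14-day pilot with and without hormones, checking attachment, viability and prolactin. If cells stay round but alive, shorten the cure. PDMS absorbs steroids, so refresh the medium daily.

PEG is better if you need a defined matrix, but some kits set within minutes. Thiolated hyaluronic acid also starts setting on mixing and needs added adhesion sites. Fibrin is free, but sets quickly and needs aprotinin to last.

If GelMA disappoints, fall back on collagen in polydopamine-coated channels, a cheap fix for the detachment in an otherwise healthy pilot.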